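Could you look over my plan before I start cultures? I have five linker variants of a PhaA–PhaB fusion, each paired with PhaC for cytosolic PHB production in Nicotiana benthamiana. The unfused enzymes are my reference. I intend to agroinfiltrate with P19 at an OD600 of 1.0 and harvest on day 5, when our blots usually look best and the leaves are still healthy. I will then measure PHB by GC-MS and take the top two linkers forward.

Make day 5 your second infiltration, and move the harvest to day 13. PHB forms slowly in the cytosol, and at the height of expression even your best linker may give no detectable polymer.

Start with equal parts of density-matched pathway and P19 strains, about ten biological replicates per construct, and pathway-free controls. Outline the infiltrated zones. Grow new cultures in time for day 5, and put the same mixture back into each zone, including the controls. On day 13, write down any yellowing or necrosis, then weigh and freeze roughly 100 mg per sample for GC-MS.

Choose your two linkers only after confirming that the unfused reference lies above both the controls and the quantification limit. Keep variants whose final blots are empty, since the enzymes can fade from view while their product remains. Bear in mind that a linker may win by stabilizing the protein.

The separate contributions of the extra days and the extra infiltration are unknown. Use both, and add some earlier samples if you hope to speed up later rounds.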